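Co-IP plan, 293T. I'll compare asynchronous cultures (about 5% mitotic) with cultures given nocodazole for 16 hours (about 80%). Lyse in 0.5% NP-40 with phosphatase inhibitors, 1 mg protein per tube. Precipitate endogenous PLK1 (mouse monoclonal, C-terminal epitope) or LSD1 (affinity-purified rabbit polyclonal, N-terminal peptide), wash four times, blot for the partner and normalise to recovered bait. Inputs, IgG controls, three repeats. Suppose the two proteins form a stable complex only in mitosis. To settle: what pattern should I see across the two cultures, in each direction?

Going from 5% to 80% mitotic cells should give you roughly sixteen times more complex per milligram of lysate, assuming arrested cells form it as normal mitotic cells do. A stable complex should survive 0.5% NP-40 and four washes, with the inhibitors protecting any phosphorylation it needs.

One possible concern is that either antibody captures the other protein directly, which an IgG control would not reveal. However, these are unrelated proteins recognised through distinct epitopes, and a false reciprocal result would require two separate cross-reactions strong enough to survive washing. Direct capture of LSD1 by the PLK1 antibody would also give a similar band in both cultures, since LSD1 abundance should change little. I would not regard this as a likely explanation.

The baits' abundance matters more, although it affects the size of the enrichment without reversing it. PLK1 accumulates in G2 and mitosis, so mitotic cells supply well over 5% of the PLK1 in an asynchronous culture. If nocodazole raises total PLK1 roughly fourfold, sixteen times more complex becomes only about four times more LSD1 per recovered PLK1. Erasing the difference would require nearly all asynchronous PLK1 to come from mitotic cells, which is unlikely given the G2 population. Normalising to the steadier LSD1 causes little such compression.

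You should see clearly more partner after nocodazole in both directions, with faint or undetectable bands in asynchronous samples and clean IgG lanes. As rough estimates, PLK1 per recovered LSD1 should rise by up to about sixteenfold, and LSD1 per recovered PLK1 by perhaps three- to fivefold. Inputs should show increased PLK1 and similar LSD1, possibly with a mobility shift. Both the unequal enrichments and a weak asynchronous band are consistent with a complex that forms only in mitosis.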